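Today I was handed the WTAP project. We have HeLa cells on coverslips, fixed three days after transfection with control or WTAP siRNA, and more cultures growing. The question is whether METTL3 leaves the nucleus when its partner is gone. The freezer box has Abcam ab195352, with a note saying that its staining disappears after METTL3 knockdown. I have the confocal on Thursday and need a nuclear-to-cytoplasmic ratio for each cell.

The natural first move is to stain with the validated tube we own. But ab195352 largely misses cytoplasmic METTL3 in immunofluorescence, although it sees both pools on denaturing blots. Knockdown only proves that the visible signal is METTL3. A real exit could look like nuclear dimming or nothing at all.

So I'll order Proteintech 15073-1-AP and pick the dilution that best separates control from METTL3-depleted cells in both compartments. Otherwise I could mistake haze for protein.

Next I need proof that it sees a cytoplasmic gain here. I'll try 5 mM aspirin plus 3 mM nicotinamide for 24 hours, which can shift METTL3 in breast cancer cells. The antibody evidence comes from one laboratory, so I'll blot whole-cell, nuclear and cytoplasmic lysates from every condition, with purity markers. If possible, I'll also express tagged METTL3 in depleted cells and compare tag and antibody staining.

Once the positive control shows up, I'll divide background-subtracted nuclear mean by background-subtracted cytoplasmic mean, reporting each separately too. Images and fractions should agree in direction.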